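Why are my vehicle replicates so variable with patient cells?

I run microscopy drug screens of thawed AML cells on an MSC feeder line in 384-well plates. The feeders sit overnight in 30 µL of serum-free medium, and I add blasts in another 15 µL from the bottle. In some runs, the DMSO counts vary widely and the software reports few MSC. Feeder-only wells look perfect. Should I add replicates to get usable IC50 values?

Look at the coculture images first. Holes and dense clumps would mean that your feeders are detaching, which blasts added in fresh medium can trigger while feeder-only wells stay perfect. More replicates won't rescue cells that the software cannot separate.

Change the liquid you suspend the blasts in. Grow extra MSC dishes to roughly 70% confluence, wash with PBS, and leave them in your serum-free medium for three days. On the day you thaw, collect this conditioned medium, spin out stray MSC, and resuspend the blasts in it right away without diluting it. Gently add 15 µL on top of the existing 30 µL, so it makes up one third of the well. Dose a day later and read after another 72 hours.

Do this every time, and rerun screens that still peel badly. Drug responses appear unchanged, but the evidence is thin, and these volumes are an untested scale-up from 1536 wells. Try several samples both ways and confirm that IC50 values agree when both layers stay attached.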